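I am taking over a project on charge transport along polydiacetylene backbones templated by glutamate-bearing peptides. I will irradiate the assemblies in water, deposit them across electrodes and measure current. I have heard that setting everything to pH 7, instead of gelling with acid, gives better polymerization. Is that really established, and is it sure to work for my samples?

Yes, for one such amphiphile it is established: pH 7 beats both 5 and 9, and its irradiated PEG composites are about twice as stiff as at pH 5. That doesn't guarantee my sequence, because some near relatives scarcely polymerize even when neutral, and conductivity needs its own measurement.

I'll expose 5 mM samples at those three pH values to identical UV for 15 minutes and compare gains in absorbance integrated across 400–700 nm. I'll build the devices from pH 7 stocks unless another condition clearly reacts at least as well.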